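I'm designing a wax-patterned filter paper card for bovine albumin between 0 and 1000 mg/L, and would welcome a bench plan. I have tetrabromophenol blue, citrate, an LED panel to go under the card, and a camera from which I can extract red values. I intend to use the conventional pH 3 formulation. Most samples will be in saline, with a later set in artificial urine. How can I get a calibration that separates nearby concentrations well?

The slope of this calibration depends strongly on the pH of the dried buffer. For albumin in saline, tetrabromophenol blue gives two to three times the red-channel slope at pH 4 that it gives at pH 3. The linear fit is slightly poorer, but the trade is worthwhile.

1. Prepare 250 mM citrate at pH 4 and a separate 5–10 mM dye solution.

2. Deposit the two separately in each zone and let them dry. Use the same volumes throughout.

3. Avoid adding extra citrate for saline work. The slope falls by about half between 10 and 500 mM, although the weakest buffer shortens the linear range. If you ever change the strength greatly, recheck the pH choice.

4. Apply triplicate saline standards, such as 0, 150, 300, 500, 750 and 1000 mg/L, alongside your samples. Photograph them backlit after a fixed interval, with the exposure and white balance locked.

5. Fit mean red value against concentration. Calculate each unknown as (red value − intercept)/slope.

6. Make different cards for the artificial urine. It carries its own buffer and reads falsely high with 250 mM citrate at pH 4. Either returning to pH 3 or using 500 mM citrate at pH 4 restores a saline-like slope. Go no higher than 500 mM, because linearity then declines.

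7. Test both urine options with known additions of albumin. Errors of up to about 40% remain with the 500 mM buffer, and accuracy at pH 3 has not been established. Spike at 300 and 750 mg/L, include an unspiked blank, and compare the calculated concentrations with what you added.

Run the saline samples on the 250 mM, pH 4 cards. For artificial urine, take whichever option recovers the spikes within your tolerance, and if neither does, measure that set with another assay.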